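It is easy to accept an NMR fit's verdict that a peptide binds weakly when its chemical shifts come out right. However, the usual analysis makes free and bound protein lose signal equally fast. If the complex actually loses it faster, the fit responds by counting too little complex, and Kd comes out too high.

Thus a convenient restriction on one part of a model can corrupt another part without spoiling the fit.

**Exercise**

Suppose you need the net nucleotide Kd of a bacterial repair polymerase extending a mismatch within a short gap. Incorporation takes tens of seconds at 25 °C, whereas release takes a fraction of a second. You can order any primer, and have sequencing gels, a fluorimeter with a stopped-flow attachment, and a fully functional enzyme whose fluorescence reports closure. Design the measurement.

**Solution**

The separated timescales suggest a shortcut, which is to treat rate as proportional to active-site occupancy. That imposes an equality too, since every occupied enzyme must react equally fast at every nucleotide concentration. If this fails as equal signal decay can, the estimated Kd bears the cost. Faster reaction at high concentration would masquerade as incomplete binding.

Neither slow incorporation nor hyperbolic rates exclude this. The rate midpoint can be roughly four to thirteen times the net Kd, possibly because another nucleotide binds loosely and stimulates catalysis. How widely this occurs is unknown, so the design should test for it.

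Order a dideoxy primer and titrate nucleotide at equilibrium with DNA in excess. Obtain ground-state binding, closing and opening constants by stopped-flow, and check that Kground/(1 + kclose/kopen) matches the titration. Repeat the stopped-flow series with a normal primer, measure product under matching conditions, and fit all the raw data together before quoting an affinity.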